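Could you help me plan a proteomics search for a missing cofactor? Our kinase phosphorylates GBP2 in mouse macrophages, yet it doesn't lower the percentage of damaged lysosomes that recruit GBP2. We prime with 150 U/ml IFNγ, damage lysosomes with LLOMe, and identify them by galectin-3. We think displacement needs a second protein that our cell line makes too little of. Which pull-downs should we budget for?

The natural first move is to pull down the kinase and rank its partners, but you may be explaining a failure that never happened. Your priming could produce enough GBP2 to keep lysosomes coated despite phosphorylation, and your percentages would miss a substantial thinning of that coat. Settle this before paying for proteomics.

1. Treat control macrophages for 24 hours with 0, 0.1, 0.3, 1, 3, 30 and 150 U/ml. Measure GBP2 abundance and recruitment. Don't borrow a window from other cells, since masking is not established for yours.
2. Compare active kinase, inactive kinase and vector at the lowest dependable dose, a mid-slope dose and 150 U/ml. Verify comparable GBP2 expression.
3. Select 20–40 lysosomes per condition by galectin-3 alone. Quantify GBP2 above background with unchanged, nonsaturating acquisition settings.
4. Express the loss as 1 − (active mean / control mean), with intervals across independent experiments.

An activity-dependent loss that disappears with stronger priming removes your reason for proposing a cofactor. If intensity holds steady throughout the responsive range, the negative is convincing and pull-downs become a reasonable investment.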